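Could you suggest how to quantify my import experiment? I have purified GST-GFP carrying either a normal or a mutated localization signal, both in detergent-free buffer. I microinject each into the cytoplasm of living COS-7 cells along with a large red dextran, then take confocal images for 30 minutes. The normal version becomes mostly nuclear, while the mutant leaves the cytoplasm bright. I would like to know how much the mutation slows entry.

Go ahead with the standard analysis. Subtract camera background, discard cells with dextran in the nucleus, and plot the nuclear-to-cytoplasmic ratio over time. Compare initial slopes among cells injected with similar amounts.

Bright cytoplasm can mislead after digitonin permeabilization, because cargo clings to the remnants when free protein is washed away. A transport mix containing 0.01% Triton X-100 helps in that preparation. Your cells are alive and were never extracted, so their cytoplasmic fluorescence represents protein that has yet to be imported. Count it, and leave your injection buffer as it is.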